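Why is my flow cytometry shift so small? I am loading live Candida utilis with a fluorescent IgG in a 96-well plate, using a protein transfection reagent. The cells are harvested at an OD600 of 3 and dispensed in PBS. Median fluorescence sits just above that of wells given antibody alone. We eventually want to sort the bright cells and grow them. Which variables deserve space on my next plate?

Your cells come from a dense culture and sit in PBS, and both conditions can limit uptake. Give most of the plate to comparing PBS with 10 mM MES, pH 6.0, without added salt, using early and mid-log YPD cultures. Expect MES and cells harvested below an OD600 of 1 to do best.

I would spend no wells on wall digestion, however bulky IgG seems. The peptide reagent Xfect carries β-galactosidase, about three times heavier, into walled C. utilis roughly as well as into spheroplasts, and fragile spheroplasts are poor material for sorting. That equivalence is not established for other reagents.

Give 4–5 µg of antibody half an hour with Xfect at room temperature, then an hour with cells at about 4 × 10⁷ per mL. Wash in PBS, and allow 30 minutes in YPD at 30°C for recovery.

A cytometer also counts surface fluorescence, so retain your antibody-only wells and inspect trypsin-treated cells by confocal microscopy. Interior antibody could still be trapped in endosomes, so confirm that it reaches its target.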